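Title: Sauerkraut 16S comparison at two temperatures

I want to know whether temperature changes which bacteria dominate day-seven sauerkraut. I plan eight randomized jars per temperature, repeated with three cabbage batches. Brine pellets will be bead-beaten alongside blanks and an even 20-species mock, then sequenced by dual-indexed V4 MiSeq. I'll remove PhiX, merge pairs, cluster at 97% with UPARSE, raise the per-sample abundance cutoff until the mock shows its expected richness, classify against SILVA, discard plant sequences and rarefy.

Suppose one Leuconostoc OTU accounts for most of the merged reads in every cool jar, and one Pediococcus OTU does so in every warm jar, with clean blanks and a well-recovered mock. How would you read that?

Tuning an abundance cutoff on an even mock deserves a look, because each member makes up roughly 5% of that community, while real samples contain much rarer organisms. A threshold that removes spurious clusters, perhaps a fraction of a percent, could also erase real minor taxa. That would matter for richness, but an OTU holding over half the reads sits roughly a hundred times above such a threshold. Neither filtering nor rarefaction would plausibly create its lead.

Cabbage chloroplast and mitochondrial sequences can consume much of a V4 library. Here, however, the leading OTUs account for most of the merged reads, so plant DNA cannot have swamped the bacterial signal. Day-seven brine also typically holds roughly a hundred million bacteria per milliliter, far above reagent contamination, consistent with the clean blanks. Index misassignment is much too infrequent to produce opposite majorities.

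Differences in lysis and ribosomal gene copy number could distort proportions. Bead-beating and good mock recovery argue against severe extraction bias, and these two genera carry similar copy numbers, roughly four or five. Such biases would also apply at both temperatures. DNA from dead early colonizers may linger, so the reads need not mirror current activity, but persistence would not invent the contrast between treatments. Clustering V4 at 97% merges related species while still separating these genera comfortably.

The plan should go ahead as written. With high confidence, the result would show that temperature changes which genus dominates the day-seven brine's 16S profile across these batches, with Leuconostoc leading in cool jars and Pediococcus in warm ones. Faster acidification and succession in the warmth could well explain it, and that would be a mechanism for the temperature effect, entirely compatible with a question about day seven.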